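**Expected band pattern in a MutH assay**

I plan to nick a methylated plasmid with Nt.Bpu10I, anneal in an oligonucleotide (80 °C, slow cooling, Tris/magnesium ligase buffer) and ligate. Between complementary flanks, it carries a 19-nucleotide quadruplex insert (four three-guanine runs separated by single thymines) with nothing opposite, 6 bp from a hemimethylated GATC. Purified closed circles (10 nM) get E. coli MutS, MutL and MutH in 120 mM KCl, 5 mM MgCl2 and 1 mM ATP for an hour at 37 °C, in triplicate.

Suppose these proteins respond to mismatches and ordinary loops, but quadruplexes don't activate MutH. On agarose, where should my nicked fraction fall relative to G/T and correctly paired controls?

Your nicked fraction should be close to the correctly paired control's background and well below the G/T control. Most of the quadruplex plasmid will stay in the closed-circle band, while the G/T plasmid shifts substantially into the open-circle band. Include ethidium bromide in the gel so that relaxed, ligated circles run clearly ahead of nicked ones.

The insert would provoke nicking if it remained an ordinary loop, and annealing without potassium might seem to risk that. However, three-guanine runs joined by single thymines form an exceptionally stable parallel quadruplex, needing only low millimolar potassium. Your reaction supplies 120 mM, and there is no complementary strand opposite the insert to compete with folding. Any insert still unfolded after ligation should fold within roughly seconds of meeting the assay buffer and remain folded at 37 °C throughout the hour.

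The proteins will therefore encounter a quadruplex, and on your assumption MutH will leave the nearby GATC largely uncut.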